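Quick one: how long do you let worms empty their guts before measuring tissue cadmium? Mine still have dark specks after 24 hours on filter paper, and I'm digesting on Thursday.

I'd give them 48 hours in total, so leave yours another day. Twenty-four hours is common for Eisenia, but specks at that point are normal, often because the worms re-eat their casts. Large species such as Lumbricus terrestris may need 72 hours. Little cadmium is lost over that time because worms eliminate it slowly, but longer starvation costs body mass and inflates the concentration.

1. Rinse the worms in deionised water now and move them to fresh, damp filter paper, one per dish, in the dark at their test temperature.
2. Change the paper morning and evening so they can't re-eat the casts.
3. At 48 hours, look for a clean paper and no dark line in the gut against a light. Gently stroking towards the tail can clear the last bit. Keep the timing identical across treatments.
4. Rinse, blot, weigh and freeze at minus 20 °C.
5. Freeze-dry, or oven-dry at about 60 °C to constant weight, and record the dry mass. Start by Wednesday morning to be ready for Thursday.

If that schedule is too tight, stop all the worms at the same time, then slit the gut of each after killing and rinse out the remaining soil. You can also digest them wet and convert to dry mass using a few spare worms.

A few remaining specks rarely matter much for cadmium, because worms usually concentrate it well above soil levels, so residual soil mainly adds weight and slightly lowers the result. They matter more after short exposures or in heavily spiked soil, where the soil may hold more cadmium than the tissue. In that case, measure aluminium or titanium in both the worm and soil digests to estimate the carryover and correct for it.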